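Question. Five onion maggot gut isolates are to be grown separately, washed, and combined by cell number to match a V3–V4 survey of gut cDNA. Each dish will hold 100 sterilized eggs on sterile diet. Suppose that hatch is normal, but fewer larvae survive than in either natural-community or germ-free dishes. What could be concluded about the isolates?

Model answer. The design treats a share of signal as a share of individuals. These agree only if all individuals give the same signal; otherwise, copying the measurement oversupplies the strongest contributors.

Here the cDNA reports rRNA, whose amount per cell depends on taxon and growth state. The leading genus may therefore be in excess and its partners scarce. Survival below the germ-free level shows that this mixture harms larvae, despite normal hatch, but it does not show that the isolates are unsuitable.

Ratios can matter as much as membership: the same strains can be harmful in RNA-based proportions and supportive in DNA-based ones. Results from other laboratories are mixed, so this explanation needs testing. Survey DNA from replicate gut pools, the default for a recipe, and divide each member's mean abundance by the total for the five. Compare both recipes at one total dose, with both controls and replicate dishes. If proportions are responsible, survival and weight should improve with no change of strains.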